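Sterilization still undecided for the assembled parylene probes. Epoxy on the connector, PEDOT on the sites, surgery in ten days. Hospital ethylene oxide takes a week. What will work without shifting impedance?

Use the hospital ethylene oxide and send the probes now. It is the best established option for parylene, epoxy and PEDOT together, usually changes impedance little, and leaves you three days spare.

1. Today, confirm that the week includes aeration and ask for the low temperature cycle, around 37 °C.
2. Make sure the epoxy is fully cured, and record impedance at 1 kHz in PBS, ideally with a full spectrum. Rinse in deionized water and dry thoroughly.
3. Secure the probes in a vented rigid holder inside the pouch, since handling is a major risk. Pack a spare separately in the same load.
4. On return, soak the spare for about 30 minutes and remeasure with the same setup, leaving the surgical probes sealed. A change of 10 to 20% is unimportant for recording, but a severalfold rise or flaking coating needs investigating.

Hold back a couple of probes in case the hospital runs late. For those, the fallback is 70% ethanol for 20 to 30 minutes with the connector kept dry, followed by sterile saline rinses. That is disinfection only, so it needs approval under your animal protocol and a trial on a spare.

Avoid autoclaving, which can stress the epoxy and delaminate parylene, and hydrogen peroxide plasma or bleach, which can oxidize PEDOT.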